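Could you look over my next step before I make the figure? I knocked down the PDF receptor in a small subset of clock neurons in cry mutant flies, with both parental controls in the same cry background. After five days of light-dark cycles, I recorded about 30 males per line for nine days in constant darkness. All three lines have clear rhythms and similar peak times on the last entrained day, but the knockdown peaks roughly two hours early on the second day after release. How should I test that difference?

Use the ordinary phase comparison. Several light intensities are needed when flies lacking CRY and PDF signaling are recorded in constant light, where brightness can decide whether they look advanced or delayed. Yours were recorded in darkness, so that cannot explain the gap, and they have rhythms you can measure.

Fit each fly's day-two peak, take circular means, and subtract each control from the knockdown. Wrap each result as ((difference + 12) mod 24) − 12 and bootstrap flies for an interval. Report periods too, because a faster rhythm also produces earlier peaks.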